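EdU labelling is meant to reveal which cells have copied their DNA. I read that when it follows a day of drug damage to zebrafish hair cells, their replacements can be unlabelled, probably because the precursors replicated during the damage. An observation made after a burst can suggest that there was none.

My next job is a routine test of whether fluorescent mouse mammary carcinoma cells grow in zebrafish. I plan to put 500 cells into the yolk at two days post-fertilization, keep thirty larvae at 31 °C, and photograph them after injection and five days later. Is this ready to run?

My second photograph could arrive too late, as the label does. Here, though, the evidence would be lost through cells disappearing. Mouse melanoma in yolk can grow for three days and drop by the fourth, probably rejected by the host. If my carcinoma follows suit, I could wrongly call it unable to grow. That is only a suspicion, since results vary between labs and cell types.

I need a pilot first, because yolk grafts can expand, idle or shrink even when the cells thrive elsewhere. I'll inject yolk and perivitelline space in parallel at 31 °C and image daily. If burden peaks, I'll report growth to that day separately from persistence afterwards. If it doesn't, I'll use final over starting burden.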